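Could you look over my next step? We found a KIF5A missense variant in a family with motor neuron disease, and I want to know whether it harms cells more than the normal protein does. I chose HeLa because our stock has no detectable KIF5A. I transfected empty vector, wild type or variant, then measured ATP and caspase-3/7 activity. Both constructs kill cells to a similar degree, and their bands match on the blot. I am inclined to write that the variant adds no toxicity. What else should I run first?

Repeat the comparison with and without knockdown of KIF5B, the paralog that does much the same job in HeLa. Added wild-type KIF5A may push their combined activity to a harmful level, so a variant that kills for its own reasons would look no worse.

1. Measure KIF5B and KIF5C in your stock, and in motor neurons if possible. Target whichever is abundant in the HeLa cells.
2. Set up six conditions: empty vector, wild type and variant, each with control siRNA or paralog siRNA.
3. Plate at about 70% confluence. The next day, transfect 7.5 nM siRNA with RNAiMAX.
4. After 24 hours, transfect plasmid at 1 µg/mL with Lipofectamine 2000. Leave it overnight, then allow 24 hours of recovery. These doses are starting points, and the knockdown must leave empty-vector cells healthy.
5. Read ATP and caspase activity. Blot parallel wells to confirm depletion at harvest and matched KIF5A expression.
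6. Divide each reading by that of empty vector given the same siRNA. Across independent experiments, test the construct-by-siRNA interaction, which asks whether knockdown changes the gap between variant and wild type. Check specificity with a second siRNA.

If wild type returns to baseline while the variant keeps killing, you have support for a toxic gain of function, since a merely inactive protein should resemble empty vector. If both still kill, check the depletion and titrate expression before interpreting anything.

Confirm a positive result at endogenous expression by comparing patient-derived cells with corrected controls and testing whether lowering the variant rescues them.

The evidence for this kind of masking is narrow, and excess combined activity is an unproven explanation, so the six conditions are how you learn whether it applies to KIF5A. Your present result does not show that the variant is harmless.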